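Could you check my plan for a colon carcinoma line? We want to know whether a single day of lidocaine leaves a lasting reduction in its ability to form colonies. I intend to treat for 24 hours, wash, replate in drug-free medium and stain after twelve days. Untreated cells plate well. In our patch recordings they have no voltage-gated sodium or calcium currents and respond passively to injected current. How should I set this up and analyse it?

Most people would treat, wash and run a standard clonogenic assay, and that is the right choice here.

Removing a channel blocker can mislead when the cells normally fire. Such cells may compensate for a day of silence and become hyperactive on release, so that the pretreatment acts as stimulation. Testing their need for firing requires inhibition throughout colony growth. Your recordings show a non-excitable line, which has no firing to silence and is not expected to rebound. You can go ahead as follows.

1. Treat subconfluent cultures for 24 hours with vehicle or a range of lidocaine concentrations. Match the solvent and pH across conditions.
2. Wash every culture the same way, prepare single-cell suspensions and count viable cells. Record any loss during treatment separately, because replating equal numbers hides it.
3. Seed triplicate wells in drug-free medium, aiming for roughly 50 to 100 separate colonies per control well. Add a denser seeding for the higher doses so that they remain countable.
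4. Feed all wells on the same schedule. At twelve days, fix them, stain with crystal violet and count colonies of at least 50 cells with the labels concealed.
5. Divide colonies by cells seeded to obtain plating efficiency. Divide each treated efficiency by the vehicle efficiency to obtain the surviving fraction.
6. Repeat with at least three independently grown cultures. Plot surviving fraction against concentration, and calculate uncertainty across those repeats, since wells from one suspension are not independent.

A fraction reliably below one means that the exposure left a lasting reduction in colony formation. A fraction near one, with a narrow interval, means that it left little. Lidocaine has several cellular actions, especially at high concentrations, so identifying the mechanism would take further work. Your question concerns what remains after a temporary exposure, and your design measures that directly.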